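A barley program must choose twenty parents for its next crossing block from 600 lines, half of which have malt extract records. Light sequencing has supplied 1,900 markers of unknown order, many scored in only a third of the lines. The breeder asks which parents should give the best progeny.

Under additive inheritance, expected progeny merit is the parental average, so we need breeding values. GBLUP estimates these through relationships proportional to ZZ′, where Z holds centered genotypes.

A call is absent when too few reads land on its site. Filling it with the mean sets z = 0. The relationship between lines i and j, proportional to Σₖ zᵢₖzⱼₖ, then receives contributions only from markers called in both. With independent gaps at rate m, that fraction is (1 − m)², or one ninth when m = 2/3.

Raising m thus leaves more relationship information to restore, but fewer clues to any single call. This suggests why imputation tends to help most when median masked-call R² is poorest, even near zero: slight signals may accumulate in the sum. The mechanism remains unsettled.

It follows that trait prediction must decide. Using all 600 lines and no phenotypes, iteratively regress each marker on the rest with random forests, retaining fractional fills. Cross-validate malt extract predictions against mean filling on shared, repeated folds, also checking within families. Rank parents using the better matrix.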